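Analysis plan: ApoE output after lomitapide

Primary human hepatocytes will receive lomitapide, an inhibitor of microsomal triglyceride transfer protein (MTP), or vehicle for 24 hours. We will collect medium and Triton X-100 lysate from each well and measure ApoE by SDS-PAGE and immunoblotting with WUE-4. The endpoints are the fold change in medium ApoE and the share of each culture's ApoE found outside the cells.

Both endpoints will be calculated from neuraminidase-digested samples. WUE-4 under-detects sialylated ApoE even after denaturation. Sialylation can be higher in medium than in cells and can rise with MTP inhibition, so untreated samples could show a false fall in output.

1. Every medium and lysate, including vehicle controls, will be halved before SDS is added.
2. One half will receive broad-specificity neuraminidase and the other buffer, for one hour at 37°C.
3. Pairs will share a gel with an enzyme-only lane. All ApoE bands will be summed within the linear range.
4. Digestion will count as complete when the upper bands collapse and extra enzyme adds no signal.

We will report each gain, G = digested / mock. The corrected fold change is the mock fold change × G(lomitapide) / G(vehicle). The extracellular share is M / (M + C), using digested medium and cell signals scaled to the whole well.

Because evidence for this bias is limited, key differences will be confirmed by mass spectrometry of unglycosylated peptides. Medium values will be interpreted as release minus reuptake and degradation.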